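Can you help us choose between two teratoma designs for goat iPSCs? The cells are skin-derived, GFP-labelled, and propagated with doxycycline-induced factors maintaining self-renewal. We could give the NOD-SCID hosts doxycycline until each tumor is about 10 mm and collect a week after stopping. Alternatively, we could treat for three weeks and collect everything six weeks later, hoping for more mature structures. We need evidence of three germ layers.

Your options differ in how much tissue exists when its growth stimulus ends, and how long it must then last. Cells don't necessarily outgrow a requirement by engrafting. If they retain it, a small mass left unsupported for weeks is the least likely to be there at the end.

The warning comes from similar pig iPSCs, whose tumors can contract by half in diameter within seven days of plain water, probably because they still run on the transgenes. That evidence is narrow, and for goat it is only grounds for suspicion. Still, your second design could turn regression into an apparent failure of pluripotency.

Take the first. Supply 2 mg/mL doxycycline in the water from injection, allowing seven weeks or so to approach 10 mm within humane limits. Daily measurements after withdrawal should reveal whether goat grafts shrink too. Harvest at one week, or as soon as one halves in diameter or measures 5 mm. You can show the germ layers without mature structures, and in pig their markers can be seen by then, so stain for βIII-tubulin, smooth muscle actin and SOX17 and require GFP in the same cells.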